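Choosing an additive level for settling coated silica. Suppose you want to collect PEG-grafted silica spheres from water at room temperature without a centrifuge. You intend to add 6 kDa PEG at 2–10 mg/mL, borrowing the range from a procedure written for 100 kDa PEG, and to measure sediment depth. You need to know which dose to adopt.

The borrowed range belongs to a much longer polymer, so it could leave every tube dispersed. With PEG-grafted polystyrene, 2–8 kDa chains appear to need perhaps 40–50 times more mass than 100 kDa chains. The factor may differ for silica, so search widely. Test 0, 15, 40, 80 and 150 mg/mL at 20 °C, alongside 100 kDa controls at 1, 3 and 6 mg/mL. Inspect for microscopic clusters and sediment over up to two weeks. If only the controls flocculate, try going toward 300 mg/mL. Otherwise, refine around the lowest effective dose.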